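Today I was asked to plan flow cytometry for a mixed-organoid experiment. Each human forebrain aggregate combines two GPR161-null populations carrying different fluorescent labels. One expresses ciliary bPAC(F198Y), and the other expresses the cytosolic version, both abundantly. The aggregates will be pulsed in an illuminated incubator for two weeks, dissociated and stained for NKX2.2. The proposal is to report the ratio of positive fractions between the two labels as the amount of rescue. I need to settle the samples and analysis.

What would that ratio mean? It measures rescue only if the cytosolic population stays as ventral as an untreated mutant. I cannot assume so. Extended cAMP elevation reverses this mutant's ventral shift whether it is driven from cilia, from the cytosol or by forskolin. If both populations respond, I could get a ratio near one and report failure when both had been rescued.

So I have two treated populations and still need a reference. I will add labelled parental cells without cyclase and keep matched aggregates dark, handling them under 660 nm light. Within each label, I will calculate the dark NKX2.2-positive fraction minus the lit fraction. I will then compare those drops with a confidence interval, counting aggregates, rather than individual cells, as replicates.

Before the full run, I will try continuous 500 nM forskolin on parental organoids. If that rescues, I will budget for few ventral cells under either bPAC label. The supporting evidence is slim, and mixing could change the magnitude, so I will also stain a few intact aggregates first.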